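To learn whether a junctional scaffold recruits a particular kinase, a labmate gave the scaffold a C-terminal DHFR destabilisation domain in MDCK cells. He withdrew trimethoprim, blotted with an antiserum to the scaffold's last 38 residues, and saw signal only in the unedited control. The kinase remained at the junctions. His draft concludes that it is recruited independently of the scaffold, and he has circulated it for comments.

The conclusion requires that the scaffold was removed, and this blot cannot establish that. Attaching a domain can abolish recognition by a tail antiserum, plausibly because its dominant antibodies need the free terminus. Retaining all 38 residues and denaturing the sample offer no guarantee. Destabilisation domains also fail to regulate some proteins, so the kinase could be sitting on a full complement of undetected scaffold.

Such antibody failure is sparsely documented, but easy to check. He should blot unedited cells alongside edited cells with and without trimethoprim, using the antiserum and, on a matching membrane, an antibody to the scaffold's N-terminal region. The decisive lane is the one with trimethoprim, which must show a band at the combined mass of scaffold and tag. An antibody that misses it cannot report depletion.

Using one that detects it, he should report 1 − (withdrawn / maintained) from unsaturated, loading-corrected bands. He should also look for persistent fragments, which might still anchor the kinase. The claim about recruitment must wait until the fusion is seen to fall.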